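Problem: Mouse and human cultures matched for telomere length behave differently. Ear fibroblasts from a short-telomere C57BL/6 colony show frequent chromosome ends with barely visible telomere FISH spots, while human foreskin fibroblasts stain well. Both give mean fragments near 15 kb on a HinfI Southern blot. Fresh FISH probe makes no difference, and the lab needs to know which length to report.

Likely cause: The cultures are matched only for fragment length. HinfI leaves roughly 10 kb or more of subtelomere attached to mouse telomeres, compared with a few kilobases in humans. The mouse tracts may be only about 5 kb.

Remedy: Measure the offset and subtract it. Digest C57BL/6 samples ranging from wild-type to very short, quantify the digests fluorometrically, and load equal masses on one pulsed-field gel. Repeat the short samples on a constant-field 0.7% gel to catch small fragments. Probe the denatured DNA. Using background-subtracted intensity OD at each length L, obtain total signal I = ΣOD and mean length M = I/Σ(OD/L). Fit M = S + kI for each gel. The intercept S is the length remaining when no repeats are left.

Report M − S with its uncertainty beside the raw mean, and give the human sample its own correction. Without a series, subtract 10 kb from the mouse mean and mark it approximate. A footnote alone leaves a roughly threefold error.

If the fit curves or the gels disagree, check loading and interstitial repeat bands.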